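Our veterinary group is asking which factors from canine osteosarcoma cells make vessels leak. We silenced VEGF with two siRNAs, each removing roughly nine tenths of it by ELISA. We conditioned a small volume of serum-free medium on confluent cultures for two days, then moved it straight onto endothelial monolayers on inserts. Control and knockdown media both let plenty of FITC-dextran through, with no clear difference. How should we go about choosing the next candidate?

Two days on confluent cells in a small volume can make very potent medium, and you applied it at full strength. The remaining tenth of the VEGF, helped by other factors, may still drive nearly maximal leakage. Keep VEGF on your list until you have checked this.

1. Apply control medium undiluted and at 1:5, 1:20, 1:50 and 1:100 in serum-free medium, extending the series until leakage declines. Read dextran passage after about an hour.
2. Select a dilution where leakage has just left its plateau but clearly exceeds that with unconditioned medium. Settle on it before starting replicates.
3. Compare the control and both knockdown media at that same dilution.
4. If knockdown now reduces leakage, add recombinant VEGF back to the concentration in diluted control medium and look for rescue. Cross-check with a neutralising antibody that recognises canine VEGF.

If the undiluted medium proves submaximal already, saturation is an unlikely explanation and other candidates deserve attention. Either way, report your original result. An effect after dilution does not establish that VEGF is necessary at full strength or in a dog's tumour.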